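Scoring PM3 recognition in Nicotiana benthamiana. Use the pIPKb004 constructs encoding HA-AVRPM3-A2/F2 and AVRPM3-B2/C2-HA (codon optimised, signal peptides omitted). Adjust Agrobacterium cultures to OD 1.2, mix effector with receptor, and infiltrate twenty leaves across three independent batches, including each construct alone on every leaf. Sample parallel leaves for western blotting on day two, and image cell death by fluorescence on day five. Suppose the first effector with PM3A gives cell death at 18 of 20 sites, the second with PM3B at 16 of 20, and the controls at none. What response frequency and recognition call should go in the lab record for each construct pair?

Let's put the observations on the board first. Each effector with its receptor kills tissue at most sites, while each construct alone, on the same leaves, kills none. We need to ask whether anything other than recognition would produce that pattern.

We might worry about the HA tags, because these effectors are small and a terminal extension could disturb folding or cover the surface that the receptor detects. But that would take a response away. To change our call, the tags would have to abolish recognition, and we already have death at 18 and 16 of 20 sites. They could alter its strength somewhat, which matters little when we are recording the behaviour of these particular constructs.

We can also ask whether Agrobacterium at OD 1.2, or an overexpressed receptor, is enough to damage the leaf and give fluorescence. To explain the result, that background would have to appear at most sites, yet the single-construct controls show none. Mixing cultures of the same OD does not raise the total bacterial density, either. The day-two blots are sensibly timed to check protein before extensive collapse, although a faint band would not overturn a clear response that depends on both partners.

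So we record HA-AVRPM3-A2/F2 with PM3A as recognised, with cell death at 18 of 20 sites (90%), and AVRPM3-B2/C2-HA with PM3B as recognised, with cell death at 16 of 20 sites (80%). We add that scoring was on day five across three independent batches, and that each construct alone gave 0 of 20. A few unresponsive sites are ordinary in transient expression, and a difference of two sites gives us no reason to rank one pair above the other.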